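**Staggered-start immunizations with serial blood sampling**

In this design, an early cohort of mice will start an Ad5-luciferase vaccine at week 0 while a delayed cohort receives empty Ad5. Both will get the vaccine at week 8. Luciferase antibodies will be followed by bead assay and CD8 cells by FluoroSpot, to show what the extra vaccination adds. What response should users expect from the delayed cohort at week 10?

Mice previously given Ad5 usually respond weakly, or not at all, to antigens it later encodes. Expect less than a normal first response.

1. Include a delayed cohort given buffer first as the main reference, since the empty-vector cohort usually exaggerates the extra vaccination's value.
2. Compare the two delayed cohorts on antibodies, CD8 cells and any protection measure individually, because outcomes vary by lab and antibodies occasionally climb, as Friend virus binding antibodies do in CB6F1 mice.
3. Report early minus buffer-first, which captures the whole gain.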